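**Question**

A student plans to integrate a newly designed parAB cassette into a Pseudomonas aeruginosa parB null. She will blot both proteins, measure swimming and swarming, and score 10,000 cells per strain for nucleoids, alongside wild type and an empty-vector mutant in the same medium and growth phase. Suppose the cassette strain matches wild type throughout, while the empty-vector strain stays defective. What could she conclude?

**Model answer**

An added copy accompanied by a normal blot raises the question of whether expression is being mistaken for recovery. Ingredients can be present while the process fails, and a parB integrant can have normal-looking ParA and ParB yet remain defective in segregation and motility.

That error requires the blot to substitute for the outcome. Here she measures the outcomes themselves, with enough cells to support rescue of segregation, and the control excludes an effect of the vector.

She can read this as ordinary successful complementation, without further construction. The cassette corrects all three defects, so they arise from lost Par function. Since it supplies both partners, she should report rescue by parAB.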